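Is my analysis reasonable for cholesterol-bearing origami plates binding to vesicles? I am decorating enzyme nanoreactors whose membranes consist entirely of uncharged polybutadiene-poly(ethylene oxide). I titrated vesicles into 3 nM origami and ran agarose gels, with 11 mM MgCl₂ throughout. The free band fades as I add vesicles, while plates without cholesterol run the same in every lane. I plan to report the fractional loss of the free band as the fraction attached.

Yes, you can keep your buffers and use that analysis.

The case that calls for caution is origami mixed with zwitterionic phospholipid vesicles, such as DOPC/DOPE. Magnesium can bridge DNA to those headgroups, so some band loss has nothing to do with the anchors. In that case, you would remove magnesium throughout and stabilize the sample with about 500 mM NaCl.

Your membranes are made from an uncharged polymer and have no phospholipid headgroups to bridge. Your unshifted cholesterol-free plates agree with that. Removing magnesium would add work and put the folding at risk for no benefit.

Subtract the background from each free band and calculate 1 − I/I₀, where I is the intensity with vesicles and I₀ is the intensity without them. Load equal amounts of origami, avoid saturating the image, and confirm that longer incubation does not increase binding.

Reports on nonspecific adsorption differ between laboratories, so keep checking cholesterol-free plates at the highest concentration of each vesicle batch. Describe your result as membrane association, since a gel cannot establish insertion.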